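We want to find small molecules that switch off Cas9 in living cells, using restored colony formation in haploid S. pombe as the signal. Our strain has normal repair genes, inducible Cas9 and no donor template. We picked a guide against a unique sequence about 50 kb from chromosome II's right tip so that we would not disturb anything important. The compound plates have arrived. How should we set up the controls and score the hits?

Change the guide before using your compounds. Your screen requires uninhibited Cas9 to kill, and at that position it may not. When everything beyond a break is dispensable, cells can lose it and degrade some 20 kb further inward, reaching a repeat that recombines to provide a new chromosome end. With the target deleted, they grow normally. Solvent alone could then look like a perfect inhibitor.

Choose an internal target, for example at lys1, with essential genes on each side and no flanking direct repeats close by. Test active and nuclease-dead Cas9 in solvent, measuring early cleavage by qPCR across the target against an uncut locus. Proceed only when active Cas9 both cuts and strongly reduces plating. Include your original guide in this pilot, since the evidence for rescue comes from one locus cut with a different enzyme.

For each compound, divide induced by uninduced colony counts and normalize to a strain lacking the target, given the same compound. Candidates raise this value above the solvent control. Confirm by qPCR that they reduce cutting.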